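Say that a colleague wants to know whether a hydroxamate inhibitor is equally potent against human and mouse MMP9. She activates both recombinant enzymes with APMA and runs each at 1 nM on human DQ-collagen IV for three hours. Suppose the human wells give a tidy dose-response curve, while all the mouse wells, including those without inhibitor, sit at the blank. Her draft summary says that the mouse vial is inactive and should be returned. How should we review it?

The plate does not justify returning the vial. At this dose, practical experience predicts a flat collagen IV trace from mouse MMP9, even from preparations that cleave gelatin or peptide. With no uninhibited signal, those wells also say nothing about potency.

She should repeat both titrations on 25 µg/ml DQ-gelatin, starting with 1 nM mouse and 0.25 nM human enzyme, and read at 485/520 nm after 30 minutes. Where uninhibited wells clearly exceed the no-enzyme blank, she should calculate 100 × [1 − (inhibited − blank) / (uninhibited − blank)] and compare the IC50 values from those curves.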